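Habitat models are built to reveal where a species prefers to live. Many use land cover scores pooled from several maps, which record agreement between maps as well as vegetation. Where the maps conflict, no habitat scores highly, and the residents appear to dislike nearly all of them.

Visual search scores aim to capture how well people learn to disregard a distracting location. Those most easily distracted have the most room to gain, so their apparent talent for learning is partly distractibility. Both measures blend two influences under a single name.

**Exercise**

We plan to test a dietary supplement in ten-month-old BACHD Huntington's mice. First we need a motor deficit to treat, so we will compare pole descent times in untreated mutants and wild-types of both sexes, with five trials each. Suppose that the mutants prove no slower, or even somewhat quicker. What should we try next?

**Solution**

Ask what else enters the measurement. If one group has more of a second influence, it can cancel or reverse the expected gap, and larger samples won't remove that bias. Sliding, weak braking or escape urgency might affect descent as map conflict affects habitat scores and distractibility affects learning scores. These possibilities remain untested, but we risk discarding a useful model, or later mistaking recovery for decline.

BACHD mice can be both motor-impaired and quicker down a pole between 2 and 12 months. Other groups report differing results, so check with a filmed pilot, counting slides and falls and analysing controlled descents separately. Add rotarod testing and beam slips, and prefer one of these as the primary endpoint.

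Define rescue as a shift toward wild-type values, which may mean a longer descent. For 80% power at a two-sided alpha of 0.05, use about 16σ²/(fΔ)² mice per group, where f is the fraction rescued. Estimate the standard deviation σ and genotype gap Δ separately for each sex.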